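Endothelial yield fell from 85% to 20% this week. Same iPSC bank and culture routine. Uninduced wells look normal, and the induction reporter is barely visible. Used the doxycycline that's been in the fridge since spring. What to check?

The old doxycycline is the likeliest cause, since solutions lose activity over months in the fridge and your reporter is barely turning on. Make a fresh 1 mg/mL stock in water, filter it, and freeze single-use aliquots at −20°C in the dark.

Compare old, fresh and no doxycycline at your usual dose, and read the reporter by flow at 24 hours.

- If fresh stock restores the signal, discard the old stock and any medium made with it, then restart the induction.
- If both give uniformly weak signal, check the dilution and any new medium lot, and try 0.5, 1 and 2 µg/mL.
- If fresh stock gives separate bright and negative populations, suspect transgene silencing. Thaw an earlier vial and reselect if the construct allows.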